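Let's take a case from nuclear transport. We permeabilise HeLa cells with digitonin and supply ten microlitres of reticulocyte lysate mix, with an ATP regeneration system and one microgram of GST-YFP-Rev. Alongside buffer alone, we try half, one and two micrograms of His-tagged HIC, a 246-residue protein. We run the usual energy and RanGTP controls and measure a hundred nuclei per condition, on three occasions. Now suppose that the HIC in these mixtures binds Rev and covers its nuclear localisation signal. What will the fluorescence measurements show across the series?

With buffer alone, import receptors in the lysate recognise Rev's localisation signal and carry the fusion into nuclei, where we expect it to concentrate in nucleoli. The fusion is roughly 70 kDa and dimerises through GST, so little enters by diffusion. Molecules with a covered signal will stay outside.

One microgram of the fusion in ten microlitres is about 1.5 micromolar. HIC, at roughly 27 kDa, will be at about 2, 4 and 7 micromolar, taking us from near parity to a fivefold excess. That is a suitable range for progressively occupying Rev.

Could this much added protein simply clog the pores? Two micrograms is small beside the hundreds of micrograms of protein that the lysate is likely to supply, so bulk alone will not do it. HIC would need a particular affinity for pores or transport factors, and our premise calls for none. An unrelated cargo would be useful if we were establishing selectivity from scratch, but masking already predicts the outcome here.

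We will therefore see bright nuclei with buffer alone and progressively less nuclear fluorescence with half, one and two micrograms of HIC. The steepness will depend on binding affinity, and if binding is tight, the signal will level off near the background of our energy-depleted and RanGTP controls.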